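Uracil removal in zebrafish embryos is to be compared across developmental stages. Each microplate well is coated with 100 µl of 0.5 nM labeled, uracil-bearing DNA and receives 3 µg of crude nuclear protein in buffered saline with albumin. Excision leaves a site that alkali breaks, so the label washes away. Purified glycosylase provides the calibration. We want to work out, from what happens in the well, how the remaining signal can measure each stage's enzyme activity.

Add competitor to samples and standards, starting with 1 µg/ml herring sperm DNA. Each well holds at most 50 fmol of substrate. First-order excision leaves signal y = A·exp(−Bx) + C, with constants fitted from standards, so activity is x = −ln[(y − C)/A]/B. This assumes accessible DNA. Extract also supplies binding proteins that probably cover it, making apparent activity weak and, above roughly 0.5 µg, progressively lower. Competitor diverts those proteins, letting x scale with extract. The threshold is uncertain for embryos, so confirm proportionality with a dilution series.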